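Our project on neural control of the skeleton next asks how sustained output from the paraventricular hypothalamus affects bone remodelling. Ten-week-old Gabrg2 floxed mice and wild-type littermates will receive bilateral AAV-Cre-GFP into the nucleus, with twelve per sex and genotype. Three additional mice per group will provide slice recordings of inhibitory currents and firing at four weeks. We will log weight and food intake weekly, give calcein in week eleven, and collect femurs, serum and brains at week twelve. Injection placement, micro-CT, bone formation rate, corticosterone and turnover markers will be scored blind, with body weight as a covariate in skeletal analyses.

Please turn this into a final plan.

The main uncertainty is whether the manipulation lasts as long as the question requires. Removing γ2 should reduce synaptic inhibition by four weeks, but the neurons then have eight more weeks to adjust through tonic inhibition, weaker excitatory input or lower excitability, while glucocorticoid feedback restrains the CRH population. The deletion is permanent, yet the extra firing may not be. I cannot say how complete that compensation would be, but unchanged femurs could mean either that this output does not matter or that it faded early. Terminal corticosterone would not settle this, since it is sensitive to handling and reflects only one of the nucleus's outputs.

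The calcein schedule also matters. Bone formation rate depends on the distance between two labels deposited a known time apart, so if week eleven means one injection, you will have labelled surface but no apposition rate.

Compensation is only one way for output to fade, so I would also ask whether the cells can survive months without normal inhibition. Healthy recordings would not tell you, since dead neurons are never patched. First principles offer death only as a possibility, and its timing had to be found by doing the experiment. After adult γ2 deletion, paraventricular neurons can be apoptotic by around week eight and visibly depleted by week twelve. That evidence is mostly descriptive, but your femurs could be reporting a lesion.

I would keep the design and four-week recordings, with calcein nine and two days before collection. Add three mice per group at weeks four and eight for cleaved caspase-3 staining and blind neuron counts that do not rely on GFP, and examine every week-twelve brain likewise. If degeneration appears, bring labelling and collection ahead of its onset in a fresh cohort. Credit bone changes to increased output only over a period when firing is raised and neuron numbers match the injected controls.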